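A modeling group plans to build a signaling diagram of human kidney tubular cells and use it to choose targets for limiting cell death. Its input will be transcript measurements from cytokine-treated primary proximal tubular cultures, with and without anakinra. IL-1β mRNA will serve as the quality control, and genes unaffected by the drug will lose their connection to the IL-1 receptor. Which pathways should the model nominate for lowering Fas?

Each transcript reports receptor activity through its own dose-response curve. In these cells, Fas is nearly maximal at about 40 pg/ml IL-1β, while IL-1β mRNA continues upward.

Suppose an antagonist leaves a fraction q of an effective ligand dose L. A gene that saturates at dose S stays fully induced whenever qL ≥ S. For L = 2,500 pg/ml and S = 40 pg/ml, a remainder of just 2% suffices. This plausibly explains a firm observation: anakinra can lower IL-1β mRNA tenfold and spare Fas. The proposed rule could thus erase a real connection and misdirect target selection.

Deleting that connection requires Fas measurements under vehicle, antagonist, ligand, and ligand plus antagonist, with L fully inducing Fas and covering the experimental exposure. The combination must bring Fas close to baseline. Failing that, request ligand dilutions to locate the Fas response, followed by a repeat at higher nontoxic antagonist doses, whose effectiveness is still an open question.

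Meanwhile, mark the connection as undetermined and keep the IL-1 receptor among the candidates.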